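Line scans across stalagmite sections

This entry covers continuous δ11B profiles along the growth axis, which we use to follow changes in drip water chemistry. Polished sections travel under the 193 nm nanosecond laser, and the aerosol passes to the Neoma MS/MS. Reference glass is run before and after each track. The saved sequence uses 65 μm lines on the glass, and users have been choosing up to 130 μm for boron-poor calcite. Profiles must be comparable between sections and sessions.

The essential rule is to scan glass and calcite with the same beam width. On this system a wider sample beam raises δ11B, whereas older instruments and plasma-loading models point to a decrease. Shallow tracks do not protect you.

1. Set the width on the layer poorest in boron, because it limits precision. Aim for about 40 mV of 11B on 10^11 Ω amplifiers, which needs roughly 10 μg/g boron and usually gives better than 1‰. Start with modest ablation, at 50–80 μm, 4.5 J/cm² and 12 Hz.

2. Give the glass that same width, to within 10 μm, and the same fluence, repetition rate and line mode. Bracketing cancels only the bias that both materials share. If the calcite needs 130 μm, move the glass to 130 μm and recheck accuracy. Do not narrow the beam for fast-ablating layers or pellets, because equal width works better than equal mass even at about double the ablation rate.

3. Measure the effect locally, in a session that resolves shifts below 1‰. Hold the glass width fixed and scan a homogeneous carbonate three times each at narrower, equal and wider settings. Calculate bias(d) = δ11B(d) − δ11B(matched diameter), and plot it against (d/d_standard)². Expect a flat but noisier trend below one and a climb above it. Do this with both spots and lines, since a rise that persists in lines argues against down-hole fractionation.

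4. Run secondary standards covering your textures and B/Ca ratios, because step 3 reveals only relative shifts. Measured minus accepted δ11B should fall within combined uncertainty, with no dependence on signal or B/Ca.

5. Clean the skimmer cone between sessions, as deposits add their own bias.

Rescan mismatched tracks instead of correcting them from the plot, whose slope depends on material and mode. The evidence for the rise is narrow, so recheck its direction and size after changing the laser, tuning or spectrometer.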